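When does a correction make a measurement worse? Chlorine analysts may divide their signal by the lead-containing ions used to generate it. Phosphorus depletes those ions while largely sparing the signal, probably because the converted ions still react, so the corrected chlorine value is too high.

Urine analysts divide by total dissolved concentration to cancel dilution. Drinking lowers that figure, but background signals stay level and so appear to increase. In each case, the reference has changed in a way that the calculation didn't allow for.

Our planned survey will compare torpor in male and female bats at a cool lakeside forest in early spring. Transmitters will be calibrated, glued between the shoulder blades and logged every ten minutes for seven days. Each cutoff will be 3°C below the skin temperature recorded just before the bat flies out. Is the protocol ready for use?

The departure temperature stands where the lead ions and urine concentration stood, and prolonged cold is what lowers it. Bats can remain cold for days, and flight doesn't guarantee a warm skin reading beforehand. Here a lowered reference means a lowered cutoff, so torpor goes uncounted. Early-spring females are particularly exposed, which could distort the comparison with males.

The recording can go ahead, but amend the scoring. The mode can also fall within torpor, so use this practical, though physiologically unvalidated, rule.

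1. Combine all seven days of valid readings for each bat, since a single day may lack a warm spell.
2. Subtract 3°C from the 80th percentile to obtain the cutoff.
3. Score torpor wherever at least two successive readings are below it.
4. Draw the percentile on every trace. It marks a warm bat only when over a fifth or so of the readings are warm.
5. Treat cutoffs in the twenties Celsius, or long cold stretches scored as normal, as failures. Keep those bats, but report their durations as lower bounds.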